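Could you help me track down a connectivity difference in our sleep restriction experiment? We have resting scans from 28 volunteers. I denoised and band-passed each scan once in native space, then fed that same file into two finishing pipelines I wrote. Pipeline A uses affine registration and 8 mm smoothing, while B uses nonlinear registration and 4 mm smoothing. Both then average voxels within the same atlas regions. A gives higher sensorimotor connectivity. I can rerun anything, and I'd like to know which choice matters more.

You can test those two choices directly. With outputs prepared elsewhere, I would first compare filtered and unfiltered variants and their spectra, because a labelled filter may not have run in one pipeline. Your branches start from the very same band-passed file, so a filtering mismatch cannot be producing this gap.

1. Complete the four combinations. You already have affine with 8 mm and nonlinear with 4 mm, so add affine with 4 mm and nonlinear with 8 mm. Keep the volunteers, time points, atlas and extraction code fixed.

2. Convert each regional correlation using z = arctanh(r). Average over sensorimotor edges to get one value per scan for each combination. Do the same for the other networks to see whether the difference is local or general.

3. Estimate the smoothing effect within each volunteer as 8 mm minus 4 mm, averaged over the two registrations. Estimate the registration effect as affine minus nonlinear, averaged over the two kernels. These two effects add up to that person's A minus B gap. Report their means with confidence intervals across volunteers.

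4. Check whether the smoothing effect differs between registrations. If it does so appreciably, report the effects separately at each setting, because a single ranking would conceal that dependence.

5. Calculate mean within-network correlation minus mean between-network correlation for every combination. Heavier smoothing mixes signals from neighbouring regions, so higher connectivity need not mean better separated networks. Should the contrast be close to zero, verify region order and alignment before drawing conclusions.

6. Overlay the atlas on the registered images, paying attention to the area around the central sulcus. This will help you interpret any registration effect.

Smoothing is a reasonable first suspect, but the reruns will settle the ranking. Write up how much of the gap each choice accounts for, and use one pipeline consistently for all the sleep comparisons.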